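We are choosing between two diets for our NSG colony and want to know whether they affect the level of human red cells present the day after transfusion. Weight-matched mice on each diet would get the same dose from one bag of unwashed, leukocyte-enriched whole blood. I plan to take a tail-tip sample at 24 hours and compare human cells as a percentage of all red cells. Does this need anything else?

Your design answers that question. This blood product causes trouble when later readings are divided by a bleed taken a few minutes after injection. Frequencies can rise over the following 2–4 hours, so the denominator can be temporarily low and inflate the calculated survival. You are comparing raw next-day frequencies in hosts matched for dose and weight, which needs no baseline.

Mix the bag gently before filling each syringe, and alternate between diet groups as you inject. Bleed each mouse 24 hours after its own injection, and use the same stain and gates throughout. For each animal, calculate 100 × human red cell events ÷ total red cell events. Then estimate the difference between diets with a confidence interval, treating each cage as the experimental unit if diet is assigned by cage.

Describe the outcome as the human red cell frequency at 24 hours, since it does not tell you what fraction of the injected cells survived. Keep the single bleed and run the experiment as you have designed it.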